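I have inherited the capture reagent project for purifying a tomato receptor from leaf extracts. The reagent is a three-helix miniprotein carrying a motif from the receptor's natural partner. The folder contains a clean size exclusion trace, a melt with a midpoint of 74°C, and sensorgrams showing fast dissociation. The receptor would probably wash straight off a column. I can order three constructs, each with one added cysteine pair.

I am tempted to spend all three around the motif, but that melt tells me nothing about helix alignment. Stiff helices could act as levers, so pinning their distant ends might buy more than tenfold in affinity and outdo a local pin. I will put one pair there, entirely within the scaffold, on the helices entering and leaving the motif. Another goes near the junctions, and the last connects the motif to helix three. Precedent is slim, so I will compare every monomer with the parent and let KD and dissociation rate choose.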